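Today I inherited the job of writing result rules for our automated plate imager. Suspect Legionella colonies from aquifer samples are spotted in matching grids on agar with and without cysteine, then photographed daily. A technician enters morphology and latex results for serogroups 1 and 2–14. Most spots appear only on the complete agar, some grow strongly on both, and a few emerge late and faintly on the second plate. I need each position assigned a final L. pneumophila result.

My first thought is to reject anything visible on both plates, with latex as a safety net. That would fail for the L. pneumophila strains that grow weakly without cysteine, because those same strains can be latex-negative. A camera would simply repeat the error a person makes. Stamping a second grid would not help, as the growth can continue after transfer.

I therefore need a third outcome. Typical morphology with delayed, sparse cysteine-free growth and negative latex will produce "presumptive L. pneumophila, identification pending" and block disposal of the plate.

Only a species test will release that hold. A positive mip qPCR will confirm it, as will duplicate MALDI-MS with at least one L. pneumophila score above 2.00. "No identification" must never convert to a negative, and untested positions will stay pending. The export will retain the cysteine result for clients whose methods require it.

I have no sound basis for predicting how many spots this affects, since the evidence is geographically narrow. I will tally the identifications as they come back.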